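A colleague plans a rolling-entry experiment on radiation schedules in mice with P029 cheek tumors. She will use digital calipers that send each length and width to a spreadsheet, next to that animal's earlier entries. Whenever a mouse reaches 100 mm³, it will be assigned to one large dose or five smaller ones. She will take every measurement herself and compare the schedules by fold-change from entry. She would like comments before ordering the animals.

Test the entry threshold before using it, and get the fold-change baselines from imaging. In irradiated P029 cheeks followed by one person who sees past values, 100 mm³ by caliper often means almost no tumor on CT, probably in part because the jaws grip normal muscle. Automatic logging doesn't change what they grip. Small tumors read high and large ones low, so only about 60% of a change in CT volume registers.

She should mix vehicle-injected mice with mice at her entry stage. Someone who knows neither implantation status nor previous readings measures each cheek twice, with the animals reshuffled between rounds, and writes zero if nothing is palpable. Reproducible separation means blinded readings may do for entry, though fold-change still needs an imaging check.

If the groups overlap, she should first try cone-beam CT baselines with automated left-right comparison of the head. These are repeatable, but better balance between arms has yet to be demonstrated. I would hold rolling entry at 100 mm³ until the blinded check passes.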